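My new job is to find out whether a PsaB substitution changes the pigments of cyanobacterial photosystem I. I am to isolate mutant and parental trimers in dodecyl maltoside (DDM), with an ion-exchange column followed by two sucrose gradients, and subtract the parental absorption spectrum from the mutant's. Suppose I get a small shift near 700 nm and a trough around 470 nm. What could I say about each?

A trough at 470 nm lies where loosely bound carotenoid absorbs. Synechocystis trimers purified this way can carry unequal amounts, and a wild-type surplus gives a 350–520 nm trough without any structural pigment loss. That is established for one other mutant, so I'll treat it as a possibility for mine. Extracting the pigments wouldn't help, since extracts pool loose and integral carotenoid.

I need a third gradient for both samples. After saving their spectra, I'll dilute each stock to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM, load 10–30% sucrose gradients in that buffer, and spin at 242,832 × g for 12 hours. Then I'll remeasure the trimer bands, normalize each spectrum to its 550–750 nm area, scale by its chlorophylls per monomer, and overlay the old and new subtractions.

The spin largely removes loose-carotenoid signal, and my 700 nm shift should barely move. If the trough alone disappears, I'll call it loose pigment. Only a surviving trough goes forward to pigment analysis and independent preparations.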